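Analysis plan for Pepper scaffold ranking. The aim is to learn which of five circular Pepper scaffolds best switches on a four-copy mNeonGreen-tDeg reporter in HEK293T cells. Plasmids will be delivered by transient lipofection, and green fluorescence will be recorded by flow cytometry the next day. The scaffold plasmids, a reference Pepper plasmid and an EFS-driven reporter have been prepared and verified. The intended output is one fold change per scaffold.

Ranking will wait until reporter expression is set. EFS can apparently outpace degradation here, brightening controls and compressing differences between scaffolds. We expect roughly twofold activation from EFS, tenfold from UbC and sixfold from the weaker miniCMV, but support is limited, so we will test all three.

Each will be measured at 24 hours with and without comparably expressed reference Pepper. Activation will be mean fluorescence with Pepper divided by the mean without, with no autofluorescence subtraction. We will adopt the promoter with the highest ratio that retains a nearly dark control and usable signal.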